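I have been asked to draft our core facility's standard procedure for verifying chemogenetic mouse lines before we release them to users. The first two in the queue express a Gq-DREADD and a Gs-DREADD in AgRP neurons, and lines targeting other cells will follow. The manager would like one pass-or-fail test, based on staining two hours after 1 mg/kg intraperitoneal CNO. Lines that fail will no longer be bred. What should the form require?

The customary test is a rise in c-fos, and it would have us retire a good Gs line. In AgRP neurons at this dose and time, Gq activation gives strong c-fos, whereas Gs activation gives no detectable increase despite driving days of feeding. Phosphorylated CREB (pCREB) goes the other way, rising with Gs and not detectably with Gq. Whatever lies behind that split, I need two tests.

For the Gs line, I will require the percentage of receptor-positive cells with pCREB in each mouse, comparing CNO with saline and including reporter-only mice given CNO. Food stays in the cages, because a 20-hour fast raises pCREB unaided. Fasted tissue can be our separate positive control. A pilot of about three mice per treatment, stained for both markers, will supply the pCREB difference and spread that set the final numbers.

I cannot assume other cell types will match, so each new Gs line gets its own two-marker pilot. My draft will verify the AgRP Gq line by c-fos and the AgRP Gs line by pCREB, and will forbid failing any Gs line on absent c-fos alone.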